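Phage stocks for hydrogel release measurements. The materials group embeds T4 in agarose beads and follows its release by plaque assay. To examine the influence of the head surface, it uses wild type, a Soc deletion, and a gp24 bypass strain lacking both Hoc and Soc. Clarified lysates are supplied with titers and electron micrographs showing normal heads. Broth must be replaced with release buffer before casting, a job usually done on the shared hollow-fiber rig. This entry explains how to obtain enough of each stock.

The bypass strain needs its own route. When gp24 and Hoc are both absent, pumped filtration can inactivate phage that the membrane retains perfectly well. Neither normal micrographs nor Hoc's small role in heat tolerance rules this out.

1. Calculate the infectious units and titer required per casting. You may be able to skip concentration altogether.
2. Pass the bypass strain down a gravity Sepharose 4B column equilibrated in release buffer, and pool the void peak. Size exclusion removes small broth components without recirculation. Use several runs for large volumes to preserve the separation.
3. If the pool is too dilute, begin with a stronger lysate. Precipitation and gentle spin concentration are unvalidated for this strain, so risk only a sample on them.
4. Keep it cool and near pH 7. Bypass strains without Soc can lose over half their titer within a few hours in saline at 37 °C.
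5. Before putting any mutant on the rig, run a small portion alongside wild type at production pressure, flow and pump-pass count. An easier run would overstate survival. Hold an unpumped portion in release buffer for the same duration.
6. Titer feed, exchanged stock, concentrate, permeate, rinse and the held portion in replicate that day, so storage does not distort the comparison.
7. Divide titer × volume after each stage by titer × volume before it. This recovery exposes losses that a rising titer can disguise.
8. Identify the cause before changing anything. Permeate counts show leakage, rinse counts show trapped material, and a declining held portion points to buffer or temperature. An unexplained deficit peculiar to the mutant suggests mechanical damage.
9. Approve filtration only after repeated pilots meet the casting requirement, and retiter before embedding. An overestimated load would masquerade as poor release.

Support for this precaution is limited, with no established safe pressure or standard loss. Record recovery separately for each strain.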